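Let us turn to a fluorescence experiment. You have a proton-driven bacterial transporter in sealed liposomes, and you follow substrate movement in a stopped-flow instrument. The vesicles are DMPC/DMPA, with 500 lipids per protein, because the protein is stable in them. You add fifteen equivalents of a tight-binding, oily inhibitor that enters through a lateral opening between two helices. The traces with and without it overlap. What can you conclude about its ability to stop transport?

Traces like these arise from a chain of events. The compound leaves the water, penetrates the bilayer and finds its pocket, and only then does transport slow. The instrument reports the last event alone, so a compound that never arrives looks just like one that cannot inhibit.

That is why reasoning from affinity fails you. In short, saturated lipids, the dose needed can be on the order of thirty times that in a native-like membrane, even though the protein works well. Overlapping traces at fifteen equivalents should be your provisional expectation. The evidence is limited, and poor penetration is only a plausible explanation, so here is how you check.

First, and above all, vary the lipid. Make your usual vesicles alongside native-like ones, such as POPE/POPG at four to one for an E. coli protein, with equal lipid-to-protein ratios.

Second, titrate both from one inhibitor per protein to at least three hundred. Preincubate for an hour at room temperature throughout, and express each initial rate relative to solvent alone in the same vesicles.

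Third, calculate R/(R + L), inhibitor per protein divided by inhibitor plus lipid per protein. This is the maximum drug fraction in your membrane. Here it climbs from 3% at fifteen equivalents to nearly 38% at three hundred. A disrupted vesicle loses its gradient and looks inhibited, so favor new lipids over more drug.

Fourth, if the potencies differ, prepare protein-free vesicles in heavy water with one drug per five lipids. Collect proton magic-angle-spinning NOESY spectra at 50 to 400 milliseconds of mixing. Weaker cross peaks to the chains point toward poorer entry, with mobility as a competing explanation.

Finally, adopt the mixture that works at a low dose and confirm normal uninhibited transport. If spectroscopy follows, keep that dose, check the fingerprint and record a new drug-free reference. Do not assume the same shift in detergent, or for inhibitors that bind straight from water.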